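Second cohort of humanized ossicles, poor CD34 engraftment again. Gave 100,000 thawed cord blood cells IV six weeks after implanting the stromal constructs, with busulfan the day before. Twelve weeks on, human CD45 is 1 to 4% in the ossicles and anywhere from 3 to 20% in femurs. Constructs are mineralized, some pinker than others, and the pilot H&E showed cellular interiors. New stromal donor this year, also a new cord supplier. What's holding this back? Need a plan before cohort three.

My best bet is the new stromal donor, since the ossicles lag behind the femurs. Mineralized, cellular constructs can still lack marrow.

- Check this cohort's H&E against femur for sinusoids, megakaryocytes and erythroid and granulocytic precursors, since inflammatory infiltrate also looks cellular and is CD45-positive. Fibrous or inflamed interiors, or few mouse CD45 cells, implicate the niche. Compare old and new donors at early passage.
- Six weeks may be too early. Wait eight to ten, confirming marrow in a sentinel before transplanting.
- The cord cells may contribute, given the variable femurs. Check post-thaw viability, CD34 purity and colony formation, then dose by viable CD34 count.

For cohort three, use proven stroma and one pretested cord pool, keep busulfan unchanged, and balance recipient sexes, since females engraft better. If good marrow still engrafts poorly, inject directly into the ossicles to bypass homing.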